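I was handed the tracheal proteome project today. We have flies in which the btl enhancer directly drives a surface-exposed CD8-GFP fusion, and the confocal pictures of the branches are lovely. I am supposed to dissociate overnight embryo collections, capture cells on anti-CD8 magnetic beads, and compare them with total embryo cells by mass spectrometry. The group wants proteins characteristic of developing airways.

My magnet cannot recognise a branch. Since btl is also active in amnioserosa, endoderm, lateral ectoderm and midline, I would capture a mixture, and subtracting midline proteins would not rescue it.

First I will image this construct in entire embryos, at high gain and every collected age. Then I will measure captured-to-total qPCR ratios for trachea, each other labelled tissue and an unlabelled one. If unwanted markers rise alongside tracheal markers, I need a narrower, validated label. Until then, this is a reporter-positive proteome whose candidates need staining.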